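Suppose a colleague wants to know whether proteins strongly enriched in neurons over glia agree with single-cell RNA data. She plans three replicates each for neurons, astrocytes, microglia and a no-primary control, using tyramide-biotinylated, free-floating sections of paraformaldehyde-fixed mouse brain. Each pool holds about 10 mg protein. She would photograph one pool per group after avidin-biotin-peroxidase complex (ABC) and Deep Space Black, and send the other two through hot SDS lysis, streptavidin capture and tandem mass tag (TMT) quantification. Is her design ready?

It needs one change: the photographed pools should go to the mass spectrometer too. Her comparison with RNA depends on how well she estimates each protein's neuronal enrichment, and she is giving up a third of her replicates. Under her conditions, sections stained this way can be expected to yield TMT profiles much like those of unstained sections. Her staining is already spread evenly across groups, as it should be.

The revised workflow runs as follows.

1. React the peroxidase-immunolabeled sections with peroxide and 3 µM biotin-tyramide in 0.1 M sodium borate, pH 8.5, for 30 minutes. Quench for an hour with 3% hydrogen peroxide.
2. Incubate one pool per group, control included, in ABC (10 µL of each component per mL PBS) for 30 minutes. Develop with Deep Space Black (2 µL per 0.5 mL buffer). Separate the labeling and staining steps with three washes of 10 minutes.
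3. Sonicate all twelve pools separately in 4% SDS, 1% sodium deoxycholate and 50 mM triethylammonium bicarbonate, then hold them at 99 °C for an hour.
4. Clarify the lysates, bring them to 10 mg/mL, reduce and alkylate. Dilute to 2% SDS and bind about 9 mg to 340 µL streptavidin-sepharose for two hours at room temperature.
5. Wash, digest with trypsin and assign the pools at random to twelve TMT channels.
6. Compare each stained profile with its two unstained partners, as the expected agreement has had little testing.

Once she has confirmed the match, she should calculate neuronal enrichment from all three replicates per group and compare that list with the RNA data.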